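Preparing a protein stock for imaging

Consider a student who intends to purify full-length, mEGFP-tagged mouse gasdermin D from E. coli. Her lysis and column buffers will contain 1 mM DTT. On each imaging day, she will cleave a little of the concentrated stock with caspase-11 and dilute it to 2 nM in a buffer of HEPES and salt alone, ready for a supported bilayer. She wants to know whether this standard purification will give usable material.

The purification is suitable as written. Full-length mouse gasdermin D prepared in 1 mM DTT still binds membranes once it has been cleaved and diluted.

Trouble with reducing agents arises at a later stage. When the cleaved protein, already at 2 nM, spends 30 minutes in 1 mM DTT, TCEP or 2-mercaptoethanol, it yields fewer spots on washed bilayers containing PI(4,5)P2. Findings on this point vary among laboratories, so anyone who wants a reductant in the imaging assay should first compare treated and untreated portions of their own cleaved batch.

The student's plan involves no such exposure, because her diluent contains only HEPES and salt. Carryover is found by dividing the DTT concentration of the stock by the dilution factor. Taking a 20 micromolar stock to 2 nM, for example, is a 10,000-fold dilution, which brings 1 mM DTT down to 100 nM.

Redesigning the purification would mean abandoning a procedure that already supplies protein able to bind membranes. She should keep the DTT in her lysis and column buffers, then cleave and dilute as intended.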